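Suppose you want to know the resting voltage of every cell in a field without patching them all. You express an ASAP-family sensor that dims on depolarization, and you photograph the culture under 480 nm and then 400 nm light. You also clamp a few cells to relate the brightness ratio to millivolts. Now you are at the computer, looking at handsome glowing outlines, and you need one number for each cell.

Sensor inside a cell can be almost invisible at 480 nm and still be bright at 400 nm. We think this happens because acidic compartments, such as endosomes, push the chromophore into its neutral form. Those molecules tell you nothing about the surface voltage. Circle the entire cell, though, and they land in your denominator. Just ten percent extra there can make a resting cell look about ten millivolts too positive.

Could you subtract an untransfected cell? It has no sensor, so the internal signal stays. Could calibration rescue you? Only on average, because each cell hides a different amount.

So let the 480 nm picture tell you where the membrane is, and measure both channels there alone. First, throw away the opening second or so, when the sensor is still photoswitching. Draw a ribbon no wider than the glowing edge. Then view that ribbon at 400 nm, and erase wherever it meets an internal spot or the membrane is badly labeled.

Average the remaining pixels in each channel and subtract each background, being especially careful at 400 nm, where autofluorescence competes with a faint signal. Divide the 480 value by the 400 value to get R.

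Do likewise for your clamped cells, under the same optics and buffered pH, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Rearranging gives V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Don't trust it where the curve flattens.

Finally, test yourself. Single-cell calibrations should nearly coincide. If thickening the ribbon lowers R, keep it thinner. With 1 µM gramicidin, expect readings around zero, and search very positive cells for internal spots. This advice rests on qualitative observations of rEstus in HEK293T cells, so always examine both images in your own system.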